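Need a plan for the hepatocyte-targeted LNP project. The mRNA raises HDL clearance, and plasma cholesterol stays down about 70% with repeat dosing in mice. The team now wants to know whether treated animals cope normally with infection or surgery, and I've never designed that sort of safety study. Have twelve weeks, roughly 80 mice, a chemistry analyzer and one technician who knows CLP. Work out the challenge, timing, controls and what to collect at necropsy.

Use mild CLP for infection and sham laparotomy for surgery. Compare saline, noncoding mRNA in the same LNP, and active LNP, since the particles themselves can be inflammatory.

1. In weeks 1 to 3, with approval in place, use 8 mice to tune CLP toward 80% survival. Start with 50% ligation and one 25G puncture, plus warm fluids and buprenorphine.
2. Give staggered cohorts your established regimen for two weeks. Confirm cholesterol lowering and operate 48 to 72 hours after dosing, provided suppression persists.
3. In weeks 4 to 6, use 24 mice, 8 per arm, for CLP with necropsy at 18 hours.
4. In weeks 7 to 10, follow 12 sham mice (4 per arm) and 36 CLP mice (18 per LNP arm) for seven days, recording weight, temperature, wound healing and humane endpoints. Randomize and blind throughout.
5. At necropsy, collect plasma for lipids, ALT, AST, urea, glucose, IL-6 and corticosterone. Culture fresh blood and peritoneal lavage, fix liver, kidney, lung, spleen and wound, and freeze adrenals for Oil Red O, including shams, since plasma cholesterol cannot predict adrenal stores. Leave two weeks for analysis.

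Adrenal insufficiency is the main concern because mouse adrenals depend on HDL. Whether your LNP depletes them is uncertain, so add an ACTH stimulation test several days before surgery. Compare stimulated and septic corticosterone with controls, since a rise alone can still be inadequate. If either is blunted, test glucocorticoid plus mineralocorticoid rescue next in both LNP groups. Judge each against its own vehicle arm, because steroids can harm controls. These numbers detect only large survival effects, so similar survival will not establish safety.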